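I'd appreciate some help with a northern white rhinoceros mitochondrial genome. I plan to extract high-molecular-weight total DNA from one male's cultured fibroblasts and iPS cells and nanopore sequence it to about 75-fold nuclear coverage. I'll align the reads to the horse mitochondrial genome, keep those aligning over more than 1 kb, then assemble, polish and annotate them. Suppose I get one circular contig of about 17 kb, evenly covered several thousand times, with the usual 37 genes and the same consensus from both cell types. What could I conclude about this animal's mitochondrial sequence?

Let's draw what our filter catches: any molecule with over a kilobase resembling horse mitochondrial DNA. Horse and rhinoceros are close enough for that, and long reads carry the divergent control region along with its conserved neighbours.

Nuclear insertions of mitochondrial DNA will be caught too. But each contributes roughly 75-fold coverage at most, against our several thousand, or a few percent. We would need dozens of near-identical copies to sway the consensus. If we had no true mitochondrial reads, we'd expect much lower, patchy coverage and reads running into chromosomal flanks. A large tandem nuclear array could mimic a circle, but it is a far-fetched explanation when these cells contain abundant mitochondria.

The other thing both samples could share is nanopore error. Our signal is ionic current, which reports long homopolymers imperfectly, so depth and agreement won't remove every small insertion or deletion. We can check that the protein genes translate properly under the vertebrate mitochondrial code, and inspect reads spanning the control region repeats, whose length may also vary between molecules. These are local uncertainties.

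We can conclude that we have this male's complete, predominant mitochondrial sequence, with the normal mammalian gene complement and no consensus change between the fibroblasts and iPS cells. Nuclear copies are very unlikely to have distorted it. That leaves open low-level heteroplasmy or differences in unsampled tissues, and any doubtful homopolymer can be settled by targeted sequencing.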